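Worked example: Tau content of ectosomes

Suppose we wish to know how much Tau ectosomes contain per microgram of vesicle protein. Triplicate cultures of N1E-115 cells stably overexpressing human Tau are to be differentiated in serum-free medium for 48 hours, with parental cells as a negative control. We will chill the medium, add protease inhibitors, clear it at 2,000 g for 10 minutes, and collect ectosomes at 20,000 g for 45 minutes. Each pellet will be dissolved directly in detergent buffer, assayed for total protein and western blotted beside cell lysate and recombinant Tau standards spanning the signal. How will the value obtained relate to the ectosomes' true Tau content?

I am dividing pellet Tau by pellet protein, so I need to ask what besides vesicle cargo contributes to each. Free Tau probably outweighs vesicular Tau in the medium, but it will not sediment at 20,000 g. Leaving roughly 10 microlitres from 10 millilitres carries over only 0.1% of it. Even with a tenfold excess of free Tau, that adds about 1%. Serum-free medium also removes the main source of contaminating protein.

Could Tau stick to the outside? It has basic regions that bind anionic membranes, so some will. With that same excess, though, about a tenth of the free pool would have to bind to double my result. Both Tau and vesicles are very dilute in the medium, and physiological salt weakens the attraction, whereas the lumen samples cytosol rich in overexpressed Tau. I would expect surface binding to be a minority contribution, although parental cells cannot measure it.

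I also wonder about fragments from cells dying during serum withdrawal. The clearing spin removes the larger ones, and the rest would add both Tau and protein. They would need to make up much of the pellet and differ markedly in composition to shift the ratio severalfold, which is unlikely if the cultures remain healthy.

With standards bracketing the signal, I expect a reasonable estimate of ectosome-associated Tau per microgram in this overexpressing line, within the modest precision of a western blot. To claim specifically that it lies inside, I would add protease digestion with and without detergent.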